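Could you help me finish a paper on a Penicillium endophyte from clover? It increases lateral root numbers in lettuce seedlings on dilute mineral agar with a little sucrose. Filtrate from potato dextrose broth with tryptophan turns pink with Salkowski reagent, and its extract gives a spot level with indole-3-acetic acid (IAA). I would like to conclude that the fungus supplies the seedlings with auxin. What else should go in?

Above all, find out whether it makes IAA in the lettuce medium. Established Trichoderma producers can yield none detectable in dilute plant medium, even with tryptophan, yet still promote branching. I cannot say whether your Penicillium does likewise, so check directly.

1. Culture it in broth and in your lettuce recipe without agar. After 48 hours, split each into fresh medium with or without 10 mM tryptophan for another 48 hours. Keep sterile blanks.
2. Bring 30 mL of filtrate to pH 3, extract in darkness with 15 mL of ethyl acetate, dry, and redissolve in 50 µL. Process IAA-spiked medium to check recovery.
3. Repeat your chromatography, spraying with van Urk and Salkowski reagents (1:3) and heating at 90°C for seven minutes. Unrelated metabolites can sit level with IAA, so also demand matching colour and a stronger spot with tryptophan.
4. Stain Arabidopsis DR5::GUS seedlings after 24 hours in extract, solvent or IAA to establish auxin activity.

If only broth passes, report a capacity to make auxin, with production on your plates unsupported. Traces or induction by roots would remain possible.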